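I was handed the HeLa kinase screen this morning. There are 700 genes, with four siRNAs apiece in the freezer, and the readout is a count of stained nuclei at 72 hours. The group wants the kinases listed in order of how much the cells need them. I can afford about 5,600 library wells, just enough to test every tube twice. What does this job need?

I only need gene scores, so resolving each siRNA would quadruple the wells, probably without improving reproducibility. I'll pool the four in one well at 5 nM each, screen twice independently, and rank the mean plate-normalized scores. That costs 1,400 wells. Further repeats would preserve the same sequence biases, so my remaining budget goes to different siRNAs for promising kinases.

Some labs find singles better. I'll therefore run a subset in both formats, twice each, and switch only if singles clearly track another supplier's averaged siRNAs more closely.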